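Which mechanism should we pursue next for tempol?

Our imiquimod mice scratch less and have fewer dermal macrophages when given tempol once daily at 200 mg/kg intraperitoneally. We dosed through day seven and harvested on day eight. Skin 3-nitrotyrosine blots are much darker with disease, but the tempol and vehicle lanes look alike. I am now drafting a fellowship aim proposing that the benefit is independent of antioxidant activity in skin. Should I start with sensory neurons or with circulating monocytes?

Collect skin 30 minutes after a tempol injection and repeat the blot before choosing either. Your aim rests on samples taken a day after a short-acting drug. In this model, tempol lowers nitrotyrosine within half an hour, but the signal rebounds by 24 hours while the benefits to behavior and macrophage influx remain. Your lanes could look exactly as they do with a drug that acts in skin after every dose.

Here is how I would settle it.

1. Set up healthy controls and four imiquimod groups: tempol and vehicle harvested at 30 minutes, and tempol and vehicle harvested at 24 hours.
2. Give the early groups one more injection on day eight, after finishing behavior and thickness measurements. Use separate animals for anything else that an acute dose might alter.
3. Keep the time since the last cream application equal across groups. Offset the injections so that each mouse is euthanized on time, and snap-freeze its skin straight away.
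4. Prepare lysates in 2% SDS plus protease inhibitors, load about 50 µg, and quantify each full lane against GAPDH.
5. Check that diseased vehicle skin again exceeds healthy skin, then test tempol against its time-matched vehicle.

If the signal falls only in the early samples, you have transient suppression, and the premise of your aim is unsupported. That would fit reduced peroxynitrite, although it would neither identify the nitrating agent nor prove that suppression causes the benefit.

If nothing changes early, try intermediate times before committing. The evidence for the timing is thin, and nobody should assume that 30 minutes is the peak.

Reprobing your old lysates for other markers is no shortcut. Protein carbonyls can rise in this disease without responding to tempol, and 4-hydroxynonenal adducts may not rise appreciably at all.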